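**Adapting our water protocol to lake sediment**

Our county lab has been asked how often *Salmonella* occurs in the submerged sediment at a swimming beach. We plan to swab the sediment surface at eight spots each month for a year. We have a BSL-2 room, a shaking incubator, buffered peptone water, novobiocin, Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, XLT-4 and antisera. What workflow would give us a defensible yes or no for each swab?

Most labs would pre-enrich, subculture into RV and TT, and report a negative when neither yields anything. The weakness is that both broths can fail even though *Salmonella* would grow straight from the pre-enrichment. With surface water, that can cost something like one positive in ten, or more, with losses bunched in certain months. The evidence is slim and comes from water, so treat sediment as something to check.

Begin by shaking each swab for 20–24 hours at 42°C in 100 mL buffered peptone water containing 40 mg/L novobiocin.

The next day, **streak that culture directly onto XLT-4**. This is the plate that protects you against a double broth failure. You can instead refrigerate the culture until the broth plates are read, but cells may be lost in storage.

At the same sitting, add 1 mL of the culture to 10 mL TT and 0.1 mL to 10 mL RV. If you can get modified semisolid RV, give it 0.1 mL too. Hold these at 37°C for 20–24 hours, then streak each broth and any spreading semisolid growth onto separate XLT-4 plates.

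Incubate every XLT-4 plate at 37°C and inspect it at 24 and 48 hours. Purify up to three suspect colonies and confirm them by agglutination. One confirmed isolate by any route is a yes. Report "not detected" only after the direct plate and all other routes are negative.

Log results by route, and work out monthly what fraction of all positives escaped both broths. See whether including them alters the seasonal picture. This is your check for sediment, and a healthy control strain cannot substitute for it.

Fix your conditions for the whole year. The benefit may change if you run RV at the standard 42°C or use plain pre-enrichment at 37°C, which could let competitors swamp direct plates. Retain the broths either way, since the extra plate is only a supplement.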